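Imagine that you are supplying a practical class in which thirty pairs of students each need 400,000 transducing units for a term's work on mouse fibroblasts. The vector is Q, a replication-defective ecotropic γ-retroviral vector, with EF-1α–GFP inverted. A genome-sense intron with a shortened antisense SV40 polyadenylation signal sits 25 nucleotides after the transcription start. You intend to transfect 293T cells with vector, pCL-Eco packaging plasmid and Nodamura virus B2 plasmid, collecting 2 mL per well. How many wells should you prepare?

The demand is easy to work out. Thirty times 400,000 is twelve million units. The supply depends on what goes into the transfection, and the most useful thing you can do is cross B2 off the list.

Why would anyone include it? A cassette that faces backward costs titer, and the likely explanation, though it is unproven, is that its RNA pairs with the vector genome. B2 suppresses RNA interference and does help plain inverted cassettes, if only modestly in Q. But your construct already has a remedy. Its intron is built to end the backward transcript early and then splice out of the genome.

You might expect two remedies to be at least as good as one. In ecotropic Q from 293T cells, with this intron in an inverted EF-1α cassette, adding B2 makes the titer fall. And if you must choose between them, the intron wins. So a plan that counts on a bonus from B2 can leave your class short.

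Now let us size the batch. The intron alone gives about a million units per mL, so a 2 mL well supplies about two million. Twelve million divided by two million is six wells. Batches vary and freezing costs some activity, so allow twelve.

Give each 9.5 cm² well 2 μg of vector plasmid and 2 μg of pCL-Eco by calcium phosphate. Expect the producers to look dark, because the intron silences GFP there.

Pool the harvest, freeze it in portions, and titer a thawed portion on the class's fibroblasts. Choose a dilution that turns fewer than a quarter of them green. Multiply that fraction by the cells seeded and divide by the mL added. Finally, divide 400,000 by this titer to get each pair's volume.

Your order to the prep room is twelve wells, with two plasmids in each and no B2.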